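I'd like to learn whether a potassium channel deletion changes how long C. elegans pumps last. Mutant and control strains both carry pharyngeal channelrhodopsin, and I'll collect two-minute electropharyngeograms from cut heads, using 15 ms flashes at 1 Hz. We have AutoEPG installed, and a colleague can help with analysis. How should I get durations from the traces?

You'll have two candidate endings, one prominent and one later but faint. Automated timing favours prominent signals, and so tends to lose whatever happens after them.

The prominent one is R, corpus repolarization. Stop there, and a mutant with prolonged terminal bulb contraction could pass as normal. Nemadipine-A's lengthening of paced wild-type pumps can escape notice this way, though experience differs among labs, so compare both endings yourself.

Let AutoEPG find E and R, making sure that E is the peak about 8 ms after light onset and not the preceding photocurrent. Have your colleague, blind to genotype, mark r, the bulb's small spike after R with the same polarity. Treat unclear ones as missing, report how many there are per strain, and film the grinder if they are common. Use E-to-r as each pump's duration, with E-to-R beside it.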